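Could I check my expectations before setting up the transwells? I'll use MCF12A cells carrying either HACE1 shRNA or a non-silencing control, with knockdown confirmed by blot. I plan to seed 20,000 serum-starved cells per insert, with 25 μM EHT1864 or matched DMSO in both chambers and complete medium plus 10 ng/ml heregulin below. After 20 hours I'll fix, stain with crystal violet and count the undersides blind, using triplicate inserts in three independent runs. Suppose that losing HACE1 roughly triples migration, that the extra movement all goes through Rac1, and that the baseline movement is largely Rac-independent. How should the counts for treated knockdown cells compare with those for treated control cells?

The detail I pause on is 25 μM EHT1864 for 20 hours on serum-starved cells, because a sick cell and a Rac-inhibited cell both fail to cross the membrane. Could toxicity fake a rescue? That dose is in the usual working range, though, and both lines get the same exposure. General toxicity would cut both counts by a similar proportion, leaving the knockdown about threefold ahead. To erase the gap, it would have to kill knockdown cells preferentially or stop nearly everything moving. Nothing here suggests the former, and the latter would be obvious from comparing your treated and DMSO controls. So it doesn't change my prediction.

I'd expect the treated knockdown and treated control counts to be about equal. If the DMSO control gives 100 cells per field, the DMSO knockdown should give roughly 300, and both treated groups should land near 100, perhaps slightly below. The drug removes the Rac1-driven excess, about two thirds of the knockdown's migration, and largely spares the baseline that both lines share.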